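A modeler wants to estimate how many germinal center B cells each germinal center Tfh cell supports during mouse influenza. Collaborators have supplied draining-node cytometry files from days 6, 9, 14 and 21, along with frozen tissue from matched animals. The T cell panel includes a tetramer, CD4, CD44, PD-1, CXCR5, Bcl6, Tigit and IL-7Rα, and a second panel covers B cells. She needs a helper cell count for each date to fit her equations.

Most people would begin by counting Bcl6-positive PD-1^hi CXCR5^hi events. Following how the signal arises shows why this supplies helpers too soon.

Let N be the mean fluorescence intensity (MFI) of Bcl6 in naive cells. Dendritic cell priming adds an amount P, so intermediate PD-1+ CXCR5+ cells read N + P. Further differentiation, which requires B cells, adds a large amount B, so mature germinal center (GC) Tfh cells read N + P + B.

The surface markers run ahead of that second addition. On days 6–7, before GCs form, the high gate is already populated but reads roughly N + P. Near day 14, the same gate reads N + P + B. Both pass a positivity threshold, which therefore discards the distinction the model needs.

Subtracting the baseline and dividing by the priming contribution recovers it:

R = (high MFI − naive MFI) / (intermediate MFI − naive MFI) ≈ 1 + B/P.

The procedure follows from this.

1. Establish GC presence independently on each date, using GC B cell counts and GL7+ IgD-negative areas in sections.
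2. Apply unchanging CXCR5-negative, intermediate and high gates to antigen-specific CD44^hi CD4+ cells.
3. Extract Bcl6 MFIs and compute R, expecting about 1 early and much more at the GC peak. Report raw values because P can vary.
4. Count cells as GC-Tfh only where GCs exist and Bcl6 clearly exceeds the intermediate level. Verify that their frequency tracks GC B cells. Day 6 should contribute no support ratio.
5. After early expansion, when Tigit is no longer nearly universal, check the ordering. Bcl6 should increase from memory-leaning Tigit-negative IL-7Rα+ intermediate cells, through Tigit+ IL-7Rα-negative ones, to GC-Tfh.

This reasoning describes populations, so it supplies no conversion rate for individual early cells. Bcl6 may also fall as GCs wane. Laboratories have not all seen the same pattern, so plot R against GC abundance in these files before fitting.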